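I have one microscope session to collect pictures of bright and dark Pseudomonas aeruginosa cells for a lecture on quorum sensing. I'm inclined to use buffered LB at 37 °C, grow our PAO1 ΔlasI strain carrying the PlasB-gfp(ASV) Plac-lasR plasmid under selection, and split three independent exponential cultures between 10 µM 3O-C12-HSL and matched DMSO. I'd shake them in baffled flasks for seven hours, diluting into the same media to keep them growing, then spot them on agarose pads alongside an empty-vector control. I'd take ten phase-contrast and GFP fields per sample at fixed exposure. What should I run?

The contrast depends on the signal staying available in one flask and absent from the other. The lactone ring can open when LB turns alkaline, but my medium is buffered and the cultures will stay exponential. PAO1 can also pump the molecule out or cleave it with acylases, and some will stick to membranes and glass. Efflux only returns it to the medium, though, and 10 µM is far above what LasR needs. Each dilution into the same medium brings a fresh supply, so depletion seems very unlikely.

Could the dark cells light up anyway? Without LasI they cannot make this signal, and extra LasR should do little without its ligand. The Rhl system can drive some lasB expression in starved, dense cultures, but repeated dilution keeps me away from that state and washes out accumulating signals. Conversely, lasB can respond sluggishly at low density, but plasmid-borne LasR, a multicopy reporter and seven hours of induction should overcome that. Selection will keep plasmid loss low.

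The GFP itself has to mature and last until I photograph it. Baffled flasks supply the oxygen it needs, and although the ASV tag and cell division both lower its level, synthesis continues right up to sampling. On the pad, free inducer will diffuse into the agarose, so eventual fading is possible. Existing GFP should decay over tens of minutes or longer, however, while ten fields take only a few minutes. Pyoverdine should be scarce in iron-replete LB, and the empty-vector cells will show whatever background remains. Even modest dimming would leave an obvious difference for a lecture slide.

I'll run it as planned, with three cultures split between inducer and DMSO, the empty-vector control, and ten paired fields per sample at fixed exposure. I'm fairly confident of getting bright induced cells and nearly dark controls.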